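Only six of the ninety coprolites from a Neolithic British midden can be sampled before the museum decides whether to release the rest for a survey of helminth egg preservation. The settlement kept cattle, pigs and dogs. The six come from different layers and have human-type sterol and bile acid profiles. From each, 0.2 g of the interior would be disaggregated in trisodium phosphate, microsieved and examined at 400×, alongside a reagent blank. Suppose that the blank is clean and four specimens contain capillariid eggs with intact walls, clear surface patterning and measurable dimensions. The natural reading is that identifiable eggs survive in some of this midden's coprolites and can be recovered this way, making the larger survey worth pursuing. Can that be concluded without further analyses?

The observation is a set of microscopic objects with the size, shape and wall patterning of capillariid eggs. The claim is that identifiable eggs survive in some coprolites and can be recovered, so it fails only if the objects are not eggs or did not belong to the specimens.

Pollen and fungal spores can resemble degraded eggs, but intact walls, clear ornament and measurable dimensions provide the features needed to distinguish them. Contaminated reagents should have shown in the blank. Later entry from the surrounding deposit would escape that control, but eggs cannot move by themselves, and passive transport into the interiors of four coprolites from different layers is a much poorer explanation than inclusion in the original faeces.

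The eggs could also be present without human infection. Eating infected animal liver can send capillariid eggs through the gut intact, and human-type sterols and bile acids indicate who produced the faeces without identifying the worm's host. However, an egg that was merely swallowed has still survived burial and extraction. The same would hold if a specimen proved to come from a pig or dog. Neither possibility affects a claim about preservation.

Conversely, fragile eggs may have decayed, and sparse ones could be missed in 0.2 g. The two negatives therefore do not establish absence, and four positives out of six give little precision about the remaining eighty-four. The proposed reading requires neither survival of every taxon nor a particular success rate, and those are matters for the survey itself.

The supposed result would therefore show that identifiable eggs survive in some of these coprolites and are recoverable by this method. It would justify pursuing the larger survey without further analyses.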